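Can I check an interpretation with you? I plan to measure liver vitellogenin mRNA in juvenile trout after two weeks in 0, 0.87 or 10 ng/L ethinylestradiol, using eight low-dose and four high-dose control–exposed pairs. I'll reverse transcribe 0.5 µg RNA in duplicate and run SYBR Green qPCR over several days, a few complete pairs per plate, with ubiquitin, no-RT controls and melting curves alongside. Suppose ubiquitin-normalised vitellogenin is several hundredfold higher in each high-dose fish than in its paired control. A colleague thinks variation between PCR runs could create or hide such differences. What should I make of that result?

Let's begin with what the instrument sees. SYBR Green reports double-stranded DNA, and we record the cycle at which it crosses a threshold. A several-hundredfold difference means roughly eight or nine cycles between exposed and control fish after ubiquitin correction, so any alternative explanation must supply a gap that large.

Could different runs do it? Reagent batches and threshold settings typically shift values by a fraction of a cycle, perhaps a cycle or so. More importantly, each exposed fish shares a plate with its own control, so a plate-wide shift cancels when we subtract. Efficiency differences between runs could alter the exact fold change, but they cannot plausibly create or erase eight cycles within every pair.

What else could glow? Primer dimers and genomic DNA could, and we have melting curves and no-RT controls to reveal them. They would matter most in the controls, where vitellogenin message is scarce, and extra signal there would make us underestimate induction. As for the denominator, ubiquitin could respond somewhat to estrogen, but it would have to fall several hundredfold to explain this result. With equal RNA input, that would be obvious in its raw Ct values.

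Now suppose there were no induction at all. We would see paired ratios scattered around one, some higher and some lower, reflecting differences among fish. We would not expect all four to be hundreds of times higher, particularly for a gene whose direct response to estrogen is so well established.

We should read this as strong, real induction of liver vitellogenin mRNA at 10 ng/L, which run variation does not explain. If control values sit near the detection limit, we report the fold change as approximate or as a lower bound. The 0.87 ng/L response must be judged from its own eight pairs, which have the same protection against plate effects.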